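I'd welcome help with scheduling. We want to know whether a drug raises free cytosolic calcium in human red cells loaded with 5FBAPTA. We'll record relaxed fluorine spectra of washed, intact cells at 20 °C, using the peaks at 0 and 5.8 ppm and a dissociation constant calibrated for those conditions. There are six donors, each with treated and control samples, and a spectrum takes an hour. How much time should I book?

Before counting hours, I'd ask whether reading only two signals leaves out anything you need, since an unseen form makes a total come out low. These cells do have one at 20 °C, probably calcium complex attached to protein. People measuring net uptake need lysates at 37 °C to include it.

Your quantity, however, is the free concentration. At equilibrium that equals Kd × B/F, where B is the dissolved calcium complex and F is free chelator. You see both directly. The protein-associated pool may well be present, but it doesn't enter that ratio, so measuring it wouldn't change your answer.

Book twelve hours plus setup and sample changes. Run each donor's pair together, alternate which goes first, and compare the six paired values of Kd × B/F.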